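One or two extra hydroxyl groups mark the forms of the lipid Gb3 that, for unknown reasons, resist enzyme treatment in Fabry mouse kidney. The other forms respond well, but total Gb3 blends both classes and makes different treatments look alike. Whenever unlike responses are added together, a large one can become hard to see.

**Apply the idea**

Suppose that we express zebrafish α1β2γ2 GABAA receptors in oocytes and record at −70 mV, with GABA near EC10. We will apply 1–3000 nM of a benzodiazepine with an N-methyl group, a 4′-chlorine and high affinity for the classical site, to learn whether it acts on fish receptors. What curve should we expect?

Here too, one measurement may contain contributions that disagree.

| Role | Kidney | Oocyte |
|---|---|---|
| Combined reading | Total Gb3 | GABA current |
| Effect sought | Loss of non-hydroxylated forms | Classical-site potentiation |
| What obscures it | An unchanging pool | Possible inhibition elsewhere |
| Means of separation | Mass spectrometry | Blocking one site |

An unchanging pool only dilutes an effect, whereas an opposing action can abolish or reverse it. The curve could therefore be flat even if the drug acts on fish receptors. Some 4′-chloro compounds probably balance two actions this way at mammalian receptors, though the outcome in zebrafish can't be assumed.

To interpret a flat result, repeat the entire curve with 3 µM flumazenil, first checking that it abolishes diazepam potentiation in these oocytes. Normalize to GABA plus flumazenil and correct against time-matched controls, across at least four experiments. If current now falls below baseline as concentration rises, report no net modulation alone, with unmasked inhibition consistent with opposing actions.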